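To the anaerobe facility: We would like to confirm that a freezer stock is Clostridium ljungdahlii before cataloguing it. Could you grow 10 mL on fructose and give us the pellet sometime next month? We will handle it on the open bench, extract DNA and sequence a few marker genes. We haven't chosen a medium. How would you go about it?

Air is the usual worry with this organism, but your pellet needn't be alive once it leaves us.

Our default is YTF, made with yeast extract, tryptone and fructose, which leaves trace metals to whatever the extracts contain. When a minor nutrient runs out ahead of the fuel, growth understates what cells can do. That does happen here: this species runs short of iron in YTF, taking about twice as long to give some 40% less biomass.

To mislead you, though, density or growth time would have to enter your conclusion. You are reading gene sequences, which are the same in hungry cells, and even a modest pellet holds ample DNA for PCR. We'll grow it in ordinary YTF for two or three days after revival, spin it down and freeze it for collection.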